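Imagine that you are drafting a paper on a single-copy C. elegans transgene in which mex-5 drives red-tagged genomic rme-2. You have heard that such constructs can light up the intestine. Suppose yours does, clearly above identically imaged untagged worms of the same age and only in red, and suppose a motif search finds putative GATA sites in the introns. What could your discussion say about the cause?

You can state plainly that the tag is in the intestine. The cause, however, is not established. GATA factors drive gut genes and introns can carry enhancers, so those sites are one possible explanation, but the promoter fragment or insertion site could be responsible instead.

To say more, put cDNA with synthetic introns at the same locus and image it identically. Gut signal vanishing while the germline stays equally bright would implicate the native introns, without singling out the GATA sites. For this draft, report the signal as fact and list the causes as candidates.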